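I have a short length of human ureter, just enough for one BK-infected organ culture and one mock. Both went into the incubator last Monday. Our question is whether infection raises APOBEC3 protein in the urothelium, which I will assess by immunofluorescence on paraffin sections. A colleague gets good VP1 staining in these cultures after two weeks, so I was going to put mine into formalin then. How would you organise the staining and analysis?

Viral proteins appear in intact urothelium well before APOBEC3 becomes detectable. At two weeks, VP1 and large T antigen can be widespread with almost no APOBEC3, which emerges once infected cells are being extruded. Spend your only harvest at about day 21. Infected cells will still be abundant.

Fix both pieces that day and cut several levels. First confirm inclusions, dissolving nuclei and VP1-positive cells departing from a preserved epithelium. Then co-stain VP1 with an APOBEC3A/B/G antibody and, on the next section, with an APOBEC3A-specific one. Include a known positive control.

Count infected cells, the virus-negative cells beside them and remote cells separately, comparing each group with the mock. Expect most of the signal in the neighbours.

If you find virus but neither extrusion nor APOBEC3, the piece was probably still too young. Give the next donor longer if the mock looks healthy, or less time if the infected lining has disintegrated. That check matters because three weeks is a working point with modest evidence behind it.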